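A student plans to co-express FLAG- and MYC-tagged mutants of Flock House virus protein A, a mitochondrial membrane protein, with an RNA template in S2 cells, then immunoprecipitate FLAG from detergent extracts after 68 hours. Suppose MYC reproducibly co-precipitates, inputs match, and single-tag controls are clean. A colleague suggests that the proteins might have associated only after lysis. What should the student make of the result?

The clean single-tag controls show that the MYC protein is recovered through its FLAG partner, and the matched inputs rule out unequal expression. Neither shows when the complex formed, so the colleague's suggestion has to be weighed by comparing conditions before and after lysis.

In the cell, both proteins are made over nearly three days and delivered to the outer mitochondrial membrane. There they are concentrated on a surface, held in the same orientation and supplied with template, which is the setting in which protein A normally assembles into oligomers. Lysis makes assembly harder. A pellet of roughly 5–10 μL extracted into 0.5–1 mL is diluted about a hundredfold, and the local concentration falls much further as detergent disperses the membrane. The extract then typically spends only hours in the cold.

For the result to mislead, the mutants would have to stay apart while crowded on the same membrane, yet bind in dilute detergent tightly enough to survive washing. Association after lysis is a serious possibility when extraction brings together proteins from separate compartments, but these are two versions of one protein, and nothing described suggests that either is mistargeted. Some subunits might exchange between existing oligomers in the extract, but mutants compatible enough to do that would also be expected to co-assemble in the cell.

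Mixing extracts of separately transfected cells would test the timing directly, and would be warranted for a mutant with a disrupted targeting sequence. The present interpretation need not wait for it.

The student should take the result as good evidence that the two mutants associate in cells, as members of the same protein A complex.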